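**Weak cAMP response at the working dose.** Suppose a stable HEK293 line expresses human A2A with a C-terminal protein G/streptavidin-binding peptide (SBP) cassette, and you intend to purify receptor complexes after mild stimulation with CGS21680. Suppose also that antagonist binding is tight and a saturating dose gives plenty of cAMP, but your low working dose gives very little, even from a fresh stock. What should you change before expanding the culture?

**What is happening.** This construct has reduced agonist potency. In stable HEK293 lines, it requires around 20 to 30 times more CGS21680 for a half-maximal response than A2A carrying the equivalent cassette on its N-terminus. The cassette probably hinders coupling to Gs, although tail-tagged lines also carry less receptor, which may account for some of the difference.

**Why the other checks look fine.** Antagonist binding says nothing about G protein coupling, and enough agonist still drives the receptor to a comparable maximum. The loss shows up on a full concentration-response curve.

**What to do.** Move the tag to the N-terminus. Arrange two protein G domains, a TEV protease site and SBP, in that order, ahead of full-length A2A. You do not need to add a signal peptide. An N-terminal FLAG/twin Strep tag of about 5 kDa also gives potent cAMP responses. Either version supports two-step purification for mass spectrometry, but recovery is low. Make the new line first, then grow a generous batch of it for the purification.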